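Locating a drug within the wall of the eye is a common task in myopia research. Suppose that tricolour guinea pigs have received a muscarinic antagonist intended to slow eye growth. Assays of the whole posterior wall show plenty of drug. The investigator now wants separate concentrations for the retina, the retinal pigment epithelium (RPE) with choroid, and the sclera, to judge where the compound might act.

The accuracy of such measurements depends chiefly on clean separation. Fresh dissection leaves pigment on the retina, together with any drug bound to it. The reading rises by a factor of 1 + f(R − 1), where f is the contaminating mass fraction and R is the RPE-choroid/retina concentration ratio. At a ratio of 50, 2% contamination roughly doubles it.

Light fixation helps the retina release. Aspirate the fluids before enucleation, then submerge the globe in 10% neutral buffered formalin for 90 minutes at room temperature. Remove the anterior structures, quarter the cup, and clear the vitreous. Lift away the retina, peel the RPE-choroid from the sclera, and weigh each. Extract with a solvent shown to release the drug from melanin, trying 4:1 ethanol:water with 100 mM ammonium hydroxide. Sclera retains some pigment and may read high.

Less drug escapes than one might expect, although albino tissue can lose up to half. Experience is limited to rats and very few oral drugs, so guinea pigs, eye drops and formaldehyde-reactive compounds require validation. Inspect separation histologically, and compare unseparated posterior walls from fixed and fresh partner eyes. Agreement supports overall retention but cannot rule out redistribution.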